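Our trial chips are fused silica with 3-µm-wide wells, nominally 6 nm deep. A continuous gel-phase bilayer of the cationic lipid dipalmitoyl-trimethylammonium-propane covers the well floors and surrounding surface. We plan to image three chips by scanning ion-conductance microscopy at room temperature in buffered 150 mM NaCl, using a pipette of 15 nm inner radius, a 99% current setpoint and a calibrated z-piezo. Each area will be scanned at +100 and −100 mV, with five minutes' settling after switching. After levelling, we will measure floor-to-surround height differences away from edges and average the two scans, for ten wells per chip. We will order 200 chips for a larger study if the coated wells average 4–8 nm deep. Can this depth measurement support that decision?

The decision requires the mean coated depth to be placed within a window of ±2 nm around 6 nm, so the relevant errors are those that differ between floor and surround by about a nanometre or more.

Geometry comes first. The wells are 3 µm wide, about a hundred times the pipette's inner diameter. At a 99% setpoint the tip should hover at a distance of the order of its radius and sense a patch tens of nanometres across. Away from edges, both surfaces therefore appear as flat planes.

Surface charge is the next candidate. A cationic bilayer alters local ion concentrations and can shift apparent height in a bias-dependent way, potentially by nanometres. Averaging opposite polarities need not remove all of that shift. However, the same continuous bilayer covers floor and surround, so the offset should be the same on both and cancel within each scan. Any difference in the charge of etched and unetched silica lies beneath roughly 5 nm of bilayer and is screened by a solution with a Debye length of about 0.8 nm.

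The coating could also distort the step by bridging the wells or deforming. It is stated to cover the floors, and its thickness adds equally to both levels. The lipid is in its gel phase at room temperature and is supported and imaged without contact, so appreciable differential deformation is not expected. The acceptance criterion also concerns coated depth, which is the quantity measured.

Noise and drift remain. Even 2 nm of independent noise per pixel falls to 0.2 nm over a hundred pixels, and each well offers room for many more. Settling allows switching transients to decay, levelling against the surround removes tilt and slow drift, and the calibrated piezo sets the scale. Even a 5% scale error would amount to only 0.3 nm. Thirty wells across three chips will also show whether variation is large relative to the window.

None of these effects is expected to approach the 2 nm margin. The measurement can support the decision, so the trial should proceed as planned, with the 200 chips ordered if the coated wells average 4–8 nm deep.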